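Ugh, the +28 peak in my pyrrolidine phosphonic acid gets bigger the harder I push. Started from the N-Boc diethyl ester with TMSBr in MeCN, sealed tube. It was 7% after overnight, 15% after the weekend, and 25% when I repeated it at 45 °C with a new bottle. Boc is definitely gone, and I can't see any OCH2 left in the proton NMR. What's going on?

You are most likely ethylating the pyrrolidine nitrogen. TMSBr releases two equivalents of ethyl bromide, and the sealed tube holds it in with the deprotected amine, which can react even without base. The N-ethyl product has the same mass as the monoester, but monoester would show OCH2 and decline as you push.

To confirm, run an HSQC on the 25% batch. An N-ethyl CH2 should appear around 3.0 to 3.5 ppm, possibly under ring signals, with its carbon near 50 ppm and a COSY partner near 1.3 ppm.

I would try these in order, on a small portion first:

1. Trap the ethyl bromide, since backing off may only reduce alkylation. Slurry the substrate in dry MeCN under nitrogen with dry 3-mercaptopropyl silica and triethylamine, starting with 3 to 4 equivalents each. Base alone could worsen things. Add about 8 equivalents of TMSBr at 0 °C, then stir at room temperature. Check quenched aliquots and stop once the esters and Boc are gone. Filter and strip the volatiles before adding aqueous methanol, and rinse the silica with that too. Desalt by ion exchange before rechecking the NMR, since triethylammonium mimics N-ethyl.
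2. If it persists, use more thiol. Alternatively, remove Boc first with HCl in dioxane and treat the dried salt with about 6 equivalents of TMSBr in dry dichloromethane under a nitrogen bubbler. Protonation and the less polar solvent slow alkylation but may not stop it.
3. If the molecule tolerates it, reflux in 6 M HCl for 12 to 24 hours, which keeps the amine protonated and lets ethyl chloride escape.

Further deprotection won't rescue the existing batches. Try HILIC, or put Boc back on and separate on C18, since the tertiary amine stays unprotected and elutes much earlier.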